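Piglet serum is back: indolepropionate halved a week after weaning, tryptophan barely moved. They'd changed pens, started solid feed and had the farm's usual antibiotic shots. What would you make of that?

The likeliest explanation is reduced production by gut bacteria. Indolepropionate is made from tryptophan by a fairly small set of anaerobes, whereas serum tryptophan mostly reflects diet and host metabolism, so one can fall without the other.

1. Weaning itself is my first suspect, since replacing milk with solid feed reshapes both the bacteria and their substrates. Check intake or weight gain, and whether the starter feed contains medication or high zinc or copper.
2. The shots could matter just as much, because injected antibiotics can reach the gut. Get the drug, dose and date, as long-acting ceftiofur or tulathromycin could still be acting a week later.
3. Scouring or poor appetite could deepen the fall in individual piglets. The pen move probably acts mainly through these.

Because everything changed together, these samples can't assign the cause. The quickest check is to compare any piglets that missed the shots, and to measure other microbial products such as p-cresol sulfate and hyodeoxycholate. A broad fall would favor antibiotics, though it wouldn't prove it.

Next time, ask the vet about delaying the shots in half of each litter, pen the groups separately with several pens each, and collect serum and feces before weaning and on days 7, 14 and 28. If everyone must be treated, giving the shots two weeks later would still separate the effects.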